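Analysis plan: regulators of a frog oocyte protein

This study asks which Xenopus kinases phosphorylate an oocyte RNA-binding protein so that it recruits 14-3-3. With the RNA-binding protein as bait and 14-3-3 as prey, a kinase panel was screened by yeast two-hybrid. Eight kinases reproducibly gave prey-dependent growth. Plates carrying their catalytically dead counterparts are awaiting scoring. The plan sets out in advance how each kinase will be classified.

The prey is a 14-3-3 protein, and this family binds many kinases. A hit might therefore connect prey to bait physically while also phosphorylating the bait. Since the connection alone could produce full growth, dead-mutant growth will not be an exclusion criterion. It will be coded as phosphorylation undetermined and used only for ranking.

All eight kinases will be classified in mammalian cells. Bait will be co-expressed with active kinase, dead kinase or empty vector, with comparable expression verified. Two endpoints will be calculated for each replicate:

- Phosphorylation equals the phosphoprotein stain signal of immunoprecipitated bait divided by its total protein signal.
- Binding equals bait recovered on immobilized recombinant 14-3-3 divided by input bait.

A kinase will qualify when its active form exceeds both controls on both endpoints beyond replicate variation. Negative outcomes will read "not detected", as one added phosphate may escape the stain.

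Support for masking by bridging is sparse, so we will tabulate yeast and mammalian outcomes alongside kinase-prey co-immunoprecipitation. Qualification will not establish the site, direct phosphorylation or a role in oocytes.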